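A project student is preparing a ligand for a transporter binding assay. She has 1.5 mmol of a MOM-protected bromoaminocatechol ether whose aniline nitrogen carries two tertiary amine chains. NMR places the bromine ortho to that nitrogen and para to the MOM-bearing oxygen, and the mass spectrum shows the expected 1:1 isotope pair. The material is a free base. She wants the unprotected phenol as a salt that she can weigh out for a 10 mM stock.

Question 1. Methanolic HCl is the standard way to cleave a MOM ether, but here it risks giving both the aryl chloride and the debrominated arene. Why?

Answer. The amino group and the emerging hydroxyl make the brominated carbon easy to protonate. Halide is then thought to carry off the bromine, according to ArBr + HX ⇌ ArH + BrX. When X is chlorine, the mixture can chlorinate the vacant position, and the chloro analogue may be difficult to purify away. When X is bromine, halogenation simply returns the intended compound. She should therefore switch to HBr before adjusting time or temperature.

Question 2. How should she carry out the reaction?

Answer. She dissolves the substrate in 15 mL of dry methanol and cools it to −60 °C. She adds 0.45 mL of acetyl bromide, about 4 equivalents, slowly because HBr formation is exothermic. After half an hour in the bath, the solution stirs at room temperature for around 12 hours. She verifies conversion and concentrates it under vacuum, collecting the hydrobromide with no aqueous treatment. Throughout, she keeps out chloride sources and any electron-rich scavenger that might consume the liberated bromine. Because support for this procedure is limited and the mechanism is a hypothesis, she should rehearse it on a small sample.

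Question 3. What must she establish before making the stock?

Answer. She first needs to know that the bromine survived. In LC-MS of the crude salt, the chloro analogue would give a 3:1 pair starting 44 units beneath the product's ⁷⁹Br ion, and the debrominated arene would lie 78 units beneath it with no halogen pattern. Proton NMR is insufficient because the two aryl halides share a splitting pattern. She also needs the true formula weight from elemental or halide analysis. All three nitrogens can be protonated, so she may have a trihydrobromide.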